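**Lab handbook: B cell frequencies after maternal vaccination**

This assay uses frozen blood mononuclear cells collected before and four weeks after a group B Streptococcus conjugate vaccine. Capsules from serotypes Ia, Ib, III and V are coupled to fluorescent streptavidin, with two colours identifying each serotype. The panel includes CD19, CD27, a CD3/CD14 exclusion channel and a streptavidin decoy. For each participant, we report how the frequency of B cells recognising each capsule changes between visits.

1. **Before adding probes, apply 10 µg/mL unlabelled anti-Siglec-9.** Capsular sialic acid apparently binds Siglecs on some B cells, which exclusion, decoy and two-colour gates cannot remove.
2. **Accept only cells with their serotype's pair and no additional probe colour.** Siglec-mediated binding tends to span serotypes and would inflate several counts.
3. **Record multi-serotype binders separately.** Some may carry genuinely cross-reactive antibodies.
4. **Run an unblocked aliquot alongside.** Evidence for blocking is sparse, with no standard correction factor. Check that blocking reduces multi-serotype binders and preserves single-serotype cells.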